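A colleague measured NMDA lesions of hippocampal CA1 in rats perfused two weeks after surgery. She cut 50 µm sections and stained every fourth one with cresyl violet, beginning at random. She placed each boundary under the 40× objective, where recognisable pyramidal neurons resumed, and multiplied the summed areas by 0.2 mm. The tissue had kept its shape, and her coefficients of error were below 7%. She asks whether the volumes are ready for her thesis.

Review: They are ready. The concern with cresyl violet arises when someone outlines an excitotoxic lesion from its overall appearance at low power. Glia take up the dye too, so tissue that has lost its neurons can pass for intact. Such outlines may contain only half the volume revealed by NeuN staining, and still less after long survival.

She set every border at 40× by identifying neurons. At that magnification, large pyramidal cells are readily distinguished from small glial nuclei, and the compact CA1 layer makes gaps obvious. Her multiplier is also right, since four sections of 50 µm span 0.2 mm. She should report the volumes unchanged and describe her boundary criterion.

Imaging would not have improved these numbers. The bright T2 region seen at 7 T an hour after NMDA is useful for sorting successes from failures, but is around five times larger than the final lesion. Experience with both biases is mixed across laboratories, so anyone relying on early scans or low-power outlines should check them against NeuN in their own tissue.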